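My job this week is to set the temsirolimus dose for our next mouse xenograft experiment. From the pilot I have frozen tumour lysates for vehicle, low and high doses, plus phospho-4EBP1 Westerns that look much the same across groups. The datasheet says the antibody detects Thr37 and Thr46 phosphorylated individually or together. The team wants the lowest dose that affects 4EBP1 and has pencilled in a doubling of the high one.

I can't justify doubling from these bands. Removing one of the two phosphates leaves 4EBP1 visible to this antibody, so an effective dose could turn double form into single form with little change in signal. Whether that happened here is unknown, but the frozen lysates can tell me.

I'll digest 100–200 µg per tumour with a protease that spares the epitope and leaves both threonines on one peptide. As the tumours are unlabelled, every digest gets equal amounts of heavy synthetic standards for each form. After desalting, I'll capture with the same antibody on beads and run MALDI, where the extra phosphate adds 79.97 Da. A separately captured unmodified peptide, with its own standard, will give total 4EBP1.

For each form, I need (endogenous/standard in treated) ÷ (endogenous/standard in vehicle), divided by the total-protein fold change. I won't read occupancy from peak heights, because the forms may be captured and ionised unequally.

Then I'll plot each form against dose. If the double form already drops well beyond replicate variation, the argument for escalating disappears.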